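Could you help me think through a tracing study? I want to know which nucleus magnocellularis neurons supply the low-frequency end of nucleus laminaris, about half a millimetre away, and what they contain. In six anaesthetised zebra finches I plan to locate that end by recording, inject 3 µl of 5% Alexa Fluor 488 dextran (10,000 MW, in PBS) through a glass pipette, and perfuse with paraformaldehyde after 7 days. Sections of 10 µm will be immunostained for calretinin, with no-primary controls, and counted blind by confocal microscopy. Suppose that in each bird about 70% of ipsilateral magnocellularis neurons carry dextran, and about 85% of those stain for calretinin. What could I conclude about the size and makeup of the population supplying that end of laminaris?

Dextran is taken up wherever the solution reaches, by terminals and also by damaged axons and cell bodies, so the tracing is only as selective as the deposit is small. Your 3 µl is 3 mm³, equivalent to a sphere roughly 0.9 mm in radius, and it will spread farther through the narrow extracellular space. With magnocellularis only 0.5 mm away, you would probably flood it directly, along with much of laminaris and the axons between them.

The 70% therefore cannot tell you how many neurons supply the low-frequency end. It is also implausibly high for one end of a tonotopic projection. The 85% describes calretinin in whichever neurons took up dye, and may simply match the nucleus as a whole. Blind counting and no-primary controls cannot reveal how the dye entered.

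Use iontophoresis or a few nanolitres instead, and count only birds whose deposit is confined to the recorded region. Then look for a restricted band of labelled neurons and compare its calretinin fraction with the rest of the nucleus.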